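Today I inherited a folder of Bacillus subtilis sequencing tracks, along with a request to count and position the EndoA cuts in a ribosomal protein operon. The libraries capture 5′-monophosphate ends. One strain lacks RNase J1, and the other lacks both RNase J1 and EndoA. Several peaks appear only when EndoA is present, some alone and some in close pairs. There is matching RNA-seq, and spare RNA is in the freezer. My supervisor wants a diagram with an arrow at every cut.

The natural first move is to draw an arrow at every EndoA-dependent peak, but that would give me misplaced arrows, and probably too many. EndoA makes 5′-hydroxyl ends, which are invisible in these libraries. What I can see is the monophosphate left after an unidentified activity has removed two nucleotides. Numbering from the cut, that means silence at +1 and a peak at +3. Another round would give +5, which could explain my pairs.

After checking that the differences survive normalization to local RNA abundance, I will step back 2 nt from each lone peak, or from the first of a pair, and look for EndoA's recognition motif. Then I will read the base at +6. A pyrimidine would fit a pair, guanosine a single peak, and adenosine a longer trail, although these are only associations.

I will use the frozen RNA for a kinase-treated library, which should expose the original ends. If a pair traces back to one EndoA-dependent +1, it gets one arrow, immediately before that nucleotide.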